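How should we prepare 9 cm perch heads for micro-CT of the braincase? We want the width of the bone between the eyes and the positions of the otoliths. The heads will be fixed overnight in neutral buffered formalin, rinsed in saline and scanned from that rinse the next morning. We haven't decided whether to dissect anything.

Acid fixative can erode mineral, but one night at neutral pH makes that a negligible concern.

You are measuring between paired objects, which matters if they absorb X-rays strongly enough to shift the beam's spectrum and cast a dark band across the gap. Fish lenses do so after iodine staining, and are removed beforehand for that reason.

Their extreme opacity comes from the iodine, though, and your heads will meet only formalin and saline. An unstained lens is mostly protein and water, and attenuates less than the mineral you want to see.

Leave the heads whole, with eyes and lenses in place. Support each in a closed, humid tube and scan with your ordinary bone settings.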